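A sealed control with no fertilised coral eggs seems to prove that embryos in sperm-permeable field containers were fathered by neighbours. When fertilisation is low, however, all may be self-fertilised. The controls possibly miss this because selfing is delayed or differs between colonies, so parentage has to be established by genotype.

Likewise, colonies grown from disinfectant-treated tap water are often all recorded as mycobacteria. Where other microbes are plentiful, their survivors swell the count and can put buildings in the wrong order. Each sample needs its own correction, found by identifying representative colonies.

Both totals hide a contribution that only a more specific test exposes.

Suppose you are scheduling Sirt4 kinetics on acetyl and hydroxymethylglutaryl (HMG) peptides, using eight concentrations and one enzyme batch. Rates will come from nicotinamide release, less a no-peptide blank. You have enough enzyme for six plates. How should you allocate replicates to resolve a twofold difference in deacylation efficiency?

Replication narrows the scatter around a total without revealing what it contains. Nicotinamide, like the embryos or colonies, has mixed origins. HMG peptide is deacylated, but it also drives Sirt4 to hydrolyse NAD⁺ unproductively, and a blank without peptide misses this. Limited evidence puts product at about 40% of nicotinamide for HMG and near 100% for acetyl. As with the buildings, unequal inflation can upset the ranking, and this 2.5-fold bias exceeds the difference you seek. Budget for calibration before replicates, however good the substrate looks.

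1. Reserve enzyme to test each peptide at low and high concentrations and at two times.
2. Measure nicotinamide, and quench matching starting and final aliquots with equal volumes of 0.5% trifluoroacetic acid.
3. Quantify both peptide forms by LC-MS against standards.
4. Calculate f as product formed divided by blank-corrected nicotinamide. If acetyl falls well below one, check standards and recovery.
5. If f is stable, divide the remaining wells equally between peptides, and multiply each kcat/KM by its own f.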